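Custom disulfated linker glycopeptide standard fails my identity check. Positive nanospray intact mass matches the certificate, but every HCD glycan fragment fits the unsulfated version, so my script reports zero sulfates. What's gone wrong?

Most likely nothing is wrong with your standard. Sulfate leaves as neutral SO3 (79.9568 Da) more easily than glycosidic bonds break in positive-mode HCD, so a disulfated precursor routinely gives fragments that look unsulfated. The matching intact mass is the evidence to count sulfates from.

I would change the check as follows:

1. Take the sulfate number from the precursor, which should be 159.9136 Da heavier than the unsulfated composition, within about 5 ppm.
2. Use the fragments to confirm the peptide and sugar composition, allowing loss of either or both sulfates. Treat any sulfated fragments as optional support.
3. For direct confirmation, isolate the precursor and ramp HCD from its lowest setting to about 20%. You should see two successive SO3 losses, spaced by 39.98 in m/z at 2+ or 26.65 at 3+.

Phosphate is only 9.5 mDa heavier than sulfate, but it tends to stay on some fragments or leave as 98 Da, so your clean loss favors sulfate.

If you need to verify sulfate positions too, try negative mode on a high charge state, or sodium adducts, which retain sulfate better. Otherwise, update the script and keep this spectrum as a test case, since the same rule would undercount your real samples.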